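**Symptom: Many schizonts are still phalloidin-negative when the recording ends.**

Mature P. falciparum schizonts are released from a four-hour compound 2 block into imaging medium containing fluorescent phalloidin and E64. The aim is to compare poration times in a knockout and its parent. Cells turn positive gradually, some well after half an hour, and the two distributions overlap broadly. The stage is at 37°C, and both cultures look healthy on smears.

**Likely cause:** E64 can postpone poration and vacuole rupture as well as prevent host rupture. Times may be roughly doubled and more dispersed. Recording for longer only captures more delayed events, and the overlap does not establish that the lines normally behave alike.

**Remedy:**

1. Repeat with matched compound 2 holds, omitting E64 from the wash and imaging medium.
2. Measure from washout, beginning acquisition at a fixed time within about 4.5 minutes.
3. Set the window from a 30-minute pilot. Most controls should burst within roughly 20 minutes.
4. Image fast enough to see phalloidin enter seconds before rupture. Otherwise, give rupture time as the latest possible poration time.
5. Record cells already burst as rupturing at or before the first frame, and report the unruptured fraction.

Do not rescale the old data, because the delay is not a fixed factor.

**Confirmation:** Not every laboratory sees this effect, and support for masking is limited. Run E64 as a separate arm in independent repeats, and compare the knockout-minus-parent difference between arms.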